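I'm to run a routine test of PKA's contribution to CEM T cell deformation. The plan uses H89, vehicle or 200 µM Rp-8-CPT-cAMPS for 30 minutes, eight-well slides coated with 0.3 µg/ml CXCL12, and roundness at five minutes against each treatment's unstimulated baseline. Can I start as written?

One drug competes with a messenger that the stimulus raises, and enough messenger could make an important enzyme look irrelevant. CXCL12 does lift cAMP in these cells, partly through calcium, Gi notwithstanding. That probably explains why the Rp compound fails on a 1 µg/ml coat, and why one should reduce the chemokine before accusing H89 of acting elsewhere.

But that failure needs a strong stimulus, and my coat is 0.3 µg/ml. In this line, that is a dose at which cells respond and this very pretreatment reduces deformation. The separate baselines already allow for rounding at rest. I have nothing to adjust, so I'll coat the slides and run it as written.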